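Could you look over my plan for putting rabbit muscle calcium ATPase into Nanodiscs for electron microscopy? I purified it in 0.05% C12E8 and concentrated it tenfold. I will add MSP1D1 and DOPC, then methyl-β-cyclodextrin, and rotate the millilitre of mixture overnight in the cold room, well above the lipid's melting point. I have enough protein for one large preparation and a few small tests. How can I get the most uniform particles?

Discs made with cyclodextrin become fewer and less uniform as assembly gets colder, even while DOPC remains fluid. Lipid exchange seems to need warmth to keep up with rapid detergent capture. Your most valuable change is therefore to replace the overnight rotation with a quarter of an hour at 30 °C.

1. Assume your concentrate holds about 0.5% C12E8, or 9.3 mM, because concentrators retain its micelles. Add the detergent from your lipid stock to the total.
2. Use up to sixteen scaffolds per ATPase in glycerol-free buffer. Titrate DOPC from zero in 100 µl tests, incubated for 10 minutes at 30 °C.
3. Prewarm the full mixture for 5 minutes, mix in cyclodextrin equimolar to detergent all at once, and hold at 30 °C for 15 minutes.
4. Chill, centrifuge for 20 minutes at 100,000 × g, and run cold size exclusion without detergent. Collect where ATPase and scaffold coelute ahead of empty discs.

The improvement for loaded discs has not been quantified, so check peak shape in your small tests. Also confirm that resolubilised enzyme keeps its original turnover.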